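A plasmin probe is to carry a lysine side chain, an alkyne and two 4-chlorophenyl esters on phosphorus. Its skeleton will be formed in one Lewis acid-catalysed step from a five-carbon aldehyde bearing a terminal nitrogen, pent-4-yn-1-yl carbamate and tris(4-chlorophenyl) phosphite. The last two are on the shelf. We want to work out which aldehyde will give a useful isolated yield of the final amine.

Product forms when the aldehyde and carbamate make an imine that the phosphite attacks, so yield depends on keeping the aldehyde available. A mono-Boc nitrogen at the far end can attack that carbonyl first, closing a six-membered ring.

It follows that the nitrogen must stay non-nucleophilic throughout. Two Boc groups achieve this on paper, yet deliver 5% or less, possibly because the catalyst removes one and restores cyclisation.

The mask must also come off without harming aryl esters, which argues against phthalimide and hydrazine.

An azide meets both demands. Hence condense 5-azidopentanal for 16 hours at room temperature, excluding reductants that could trigger copper-catalysed cycloaddition. Then treat with polymer-supported triphenylphosphine in THF for about 72 hours, hydrolyse with water and filter. Handle the potentially explosive aldehyde in small, shielded batches without distillation.

Azide condensations typically give about 60–70%, but that rests on few examples and is an extrapolation for 4-chlorophenyl esters. Screen copper(II) triflate in dichloromethane or THF and boron trifluoride etherate in acetonitrile. Finally, pilot the reduction, since overall yield is the product of the step yields.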